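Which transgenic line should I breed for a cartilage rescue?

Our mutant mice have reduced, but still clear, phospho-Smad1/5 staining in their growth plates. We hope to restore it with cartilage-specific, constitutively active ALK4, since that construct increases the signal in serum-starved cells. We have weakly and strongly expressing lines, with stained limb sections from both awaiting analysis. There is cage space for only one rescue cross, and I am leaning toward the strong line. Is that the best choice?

Hold off on the cross, because the strong line could deepen the deficit. Your growth plates still signal through BMP receptors, which share ACVR2A and ACVR2B with ALK4. Abundant ALK4 may take those partners away, a cost that starved cells would barely show.

For each line, treat final phospho-Smad1/5 as surviving native signal plus direct transgene output. Rescue requires the output to exceed the loss, and it may be small because ALK4 prefers Smad2 and Smad3.

Compare your sections with those of transgene-negative littermates at the age you need to treat. Examine normally bright zones for loss and dim zones for gain, using nonexpressing tissue to verify the staining. If the signal falls, give BMP-stimulated chondrocytes vector, ALK4, ACVR2A or both. Recovery with both, judged against ACVR2A alone, supports a partner shortage, although enhanced ALK4 activity could also explain it.

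Evidence for this mechanism is thin, and cartilage may have partner to spare. Breed whichever line shows a net gain in the affected zone. If neither does, choose another way to raise BMP signaling.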